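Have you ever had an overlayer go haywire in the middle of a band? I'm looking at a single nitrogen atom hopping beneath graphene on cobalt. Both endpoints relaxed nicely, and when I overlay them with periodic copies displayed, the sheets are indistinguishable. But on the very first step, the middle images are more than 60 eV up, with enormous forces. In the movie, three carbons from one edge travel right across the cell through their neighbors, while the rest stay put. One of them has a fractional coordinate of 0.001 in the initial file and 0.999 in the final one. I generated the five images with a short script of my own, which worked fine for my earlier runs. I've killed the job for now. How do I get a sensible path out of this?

This is a periodic wrapping problem in the interpolation. Coordinates of 0.001 and 0.999 are only 0.002 apart across the boundary, but your script sends that carbon 0.998 of the way across the cell, through its neighbors. Your earlier runs probably had no atoms crossing an edge.

Take the fractional displacement as `d = final - initial`, apply `d -= np.round(d)`, and build image i as `initial + d * i / 6` for i from 1 to 5. Replace the final endpoint with `initial + d` too, so the whole path is continuous. ASE's `neb.interpolate(mic=True)` also handles the wrapping. If the nitrogen is meant to hop more than half a cell vector, set its displacement by hand.

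Regenerate the images and discard the old wavefunctions and optimizer history. Before submitting, print each image's largest displacement and shortest distances. The carbons should barely move, with bonds near 1.42 to 1.45 Å. If one still travels a bond length or more, check that the atom order matches between endpoints, which an overlay cannot reveal. If the nitrogen passes too close to another atom, use IDPP interpolation.

The middle images should now start within a few eV of the endpoints at most. Relax the band loosely, then turn on the climbing image and converge to about 0.03 eV/Å.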